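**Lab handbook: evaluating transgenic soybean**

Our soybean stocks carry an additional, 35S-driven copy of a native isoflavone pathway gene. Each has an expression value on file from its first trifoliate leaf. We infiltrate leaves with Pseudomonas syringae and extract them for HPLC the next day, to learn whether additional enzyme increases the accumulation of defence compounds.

1. Reserve infiltrated tissue from every HPLC harvest, because infection may lower, spare or raise 35S output within a day.
2. Collect infected wild type and mocks simultaneously, because native gene induction can cancel the transcript advantage.
3. Measure total transcript and protein for the enzyme against infection-stable references, since the two can diverge.
4. Report overexpression as infected transgenic divided by infected wild type. The filed value could be too high or too low.
5. Check every construct yourself, as the evidence is limited and laboratories' results conflict for unexplained reasons.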